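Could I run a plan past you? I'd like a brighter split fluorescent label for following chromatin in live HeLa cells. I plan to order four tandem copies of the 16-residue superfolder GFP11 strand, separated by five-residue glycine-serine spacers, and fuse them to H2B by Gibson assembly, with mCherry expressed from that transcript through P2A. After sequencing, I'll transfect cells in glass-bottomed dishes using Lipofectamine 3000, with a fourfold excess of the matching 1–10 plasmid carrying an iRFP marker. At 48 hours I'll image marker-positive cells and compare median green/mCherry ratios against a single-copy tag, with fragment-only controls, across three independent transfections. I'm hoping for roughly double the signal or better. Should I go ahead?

Four GFP11 strands only give us extra light if they find GFP1–10 partners and mature, so let's start with supply. Fragment-only controls could look perfect while the large fragment runs short, and iRFP would show that its plasmid arrived without telling us how much usable protein there is. A fourfold plasmid excess gives, very roughly, one partner per site if expression is similar. That may not saturate the array, but doubling the signal needs only about two of four sites filled, even against a fully occupied single tag. The modest target leaves us room.

Could neighbouring barrels crowd or quench each other? Five flexible residues make a short tether, but they let the barrels splay apart, and each chromophore is shielded within its own protein shell. Energy transfer between identical GFPs does not in itself remove much light. Maturation is slow, although 48 hours with a long-lived histone should be adequate. The repeated DNA could lose a copy during assembly, but sequencing would reveal that.

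The less visible route to a false gain is the denominator. P2A releases mCherry, so red reports translation, while green also depends on how long tagged H2B survives. Both constructs share the histone and the P2A junction, however, so we have little reason to expect a large difference in mCherry production per tag. Any destabilization by the array would tend to reduce the gain, and would be a real cost of the label. Extra bulk might also affect chromatin, but H2B generally tolerates fluorescent fusions, and gross aggregation or mislocalization would appear in the images we are already collecting.

We should go ahead as planned. I am fairly confident that the comparison will be informative and think a doubling is likely, with incomplete occupancy the main risk to getting the full fourfold gain.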